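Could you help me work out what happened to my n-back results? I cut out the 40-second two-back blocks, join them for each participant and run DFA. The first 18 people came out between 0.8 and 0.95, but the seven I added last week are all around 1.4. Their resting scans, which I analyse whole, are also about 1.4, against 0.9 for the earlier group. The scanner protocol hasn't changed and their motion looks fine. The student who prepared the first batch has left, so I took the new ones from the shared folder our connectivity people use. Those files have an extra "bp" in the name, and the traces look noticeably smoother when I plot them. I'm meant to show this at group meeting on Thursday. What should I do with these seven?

Those seven have almost certainly been band-pass filtered, which is what "bp" usually means. Connectivity pipelines typically keep about 0.01 to 0.1 Hz, and removing the fast fluctuations smooths the trace and steepens the DFA slope at short scales. Their whole resting scans show the same jump, so the cause isn't your block joining or the task.

Keep the people, but replace the files. Ask the connectivity group for the versions from before filtering, or rerun from the raw data with the student's pipeline, since you can't undo the filter. Match the nuisance regression, smoothing and parcellation too, as these also shift the exponent. If the student's scripts are missing, reprocess one of the original 18 and check that you recover their old value.

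To confirm it today, plot resting power spectra for one old and one new participant. The new one should drop sharply at around 0.08 to 0.1 Hz. Then apply the connectivity group's filter to the old participant, whose exponent should climb towards 1.4. If unfiltered files still come out high, compare the remaining preprocessing steps, then run all 25 through one pipeline.

For Thursday, show all 25 if the seven are reprocessed and checked in time. Otherwise, show the 18 and say that seven more are awaiting matched preprocessing. Don't pool the current values, adjust for batch or filter everyone to match, because the filtered exponents largely reflect the filter.

When you rerun, check that your DFA windows fit within a 40-second block and don't straddle the joins, where jumps can bias the slope. That leaves a narrow range of scales, so cut rest into matching pieces for any comparison with the task.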